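**Handout: What a removal leaves behind**

The Htr3A-Cre driver is used to delete a receptor gene from certain mouse neurons, while a fluorescent reporter marks them for recording. For unknown reasons, many marked cells keep working receptors, and waiting doesn't help. Averaging all marked cells weakens the apparent effect.

Another driver, PLZF-Cre, acts late and incompletely in developing iNKT immune cells, and protein lingers after the gene has gone. A necessary receptor can then appear dispensable, possibly because the remainder still signals or the critical stage has passed. In both cases, using a removal tool is mistaken for achieving removal.

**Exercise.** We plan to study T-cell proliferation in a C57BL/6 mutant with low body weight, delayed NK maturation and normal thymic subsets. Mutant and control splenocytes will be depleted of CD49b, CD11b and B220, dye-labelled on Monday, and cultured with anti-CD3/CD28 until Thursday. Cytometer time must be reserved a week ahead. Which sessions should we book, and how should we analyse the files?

**Solution.** This plan also takes removal on trust, and cells that escape would be averaged with those of interest. The cocktail corresponds to the Cre driver, and immature NK cells, which lack its three targets, to the young cells that deletion hasn't reached.

Such carryover occurs with CD47-deficient spleens, which contain extra immature NK cells. These divide in anti-CD3/CD28 cultures, more than wild-type ones do. Delayed maturation gives us reason to suspect carryover in our mutant as well. Unlike the neurons, these escapers belong to another lineage and multiply, so they could create an apparent T-cell difference as well as hide one.

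Book both days. On Monday, before labelling, stain every preparation from both genotypes for viability, CD3, CD4, CD8 and NK1.1. Compare CD3−CD4−CD8−NK1.1+ percentages, and plate the desired T-cell number divided by the CD3+ fraction. On Thursday, restain and analyse dye dilution within NK1.1-negative CD4+ and CD8+ cells. If carryover differs, reserve a sorter to confirm the result with purified cells.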